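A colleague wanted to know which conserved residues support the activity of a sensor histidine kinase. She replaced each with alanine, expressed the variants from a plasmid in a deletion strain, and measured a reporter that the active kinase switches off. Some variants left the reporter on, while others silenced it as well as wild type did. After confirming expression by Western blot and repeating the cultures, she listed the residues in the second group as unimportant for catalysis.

Those residues are still unresolved. A kinase can lose much of its activity and supply enough phosphate to silence a promoter completely, so her list may include badly impaired enzymes. The blot shows only that protein is present, and further cultures would remeasure the same saturated response.

She needs to assay autophosphorylation directly. She should purify the normal-looking variants first, along with wild type and a control with alanine at the phosphoaccepting histidine. She should then incubate equal amounts with [γ-32P]ATP, sample while wild-type labeling is still linear, and run SDS-PAGE. Autoradiography measures the label, and Coomassie staining measures the protein. Relative activity is the slope of background-subtracted label per protein against time, divided by the wild-type slope.

With at least three repeats, she can compare each variant with a cutoff outside the variation among wild-type preparations. Half of wild type is a reasonable, arbitrary start. A normal-looking variant below it marks an important residue masked in cells, while one above it marks a residue unimportant under these conditions. A confidence interval spanning the cutoff leaves the question open.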